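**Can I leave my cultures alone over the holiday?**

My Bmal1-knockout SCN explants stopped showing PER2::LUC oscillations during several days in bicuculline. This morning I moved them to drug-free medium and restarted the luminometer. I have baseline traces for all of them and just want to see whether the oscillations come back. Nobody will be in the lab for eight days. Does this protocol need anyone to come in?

Most people would simply keep recording after that one change, and here they would be right. Knockout explants tend to need a second washout after days in MDL-12,330A or H-89, but you used bicuculline, after which their rhythms return in one to two days. Leave the dishes sealed at 36 °C. When you get back, subtract the drift and look for repeated peaks spaced like each explant's baseline, allowing for the initial lag. Judge by those peaks, because bicuculline can brighten a slice while abolishing its rhythm.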